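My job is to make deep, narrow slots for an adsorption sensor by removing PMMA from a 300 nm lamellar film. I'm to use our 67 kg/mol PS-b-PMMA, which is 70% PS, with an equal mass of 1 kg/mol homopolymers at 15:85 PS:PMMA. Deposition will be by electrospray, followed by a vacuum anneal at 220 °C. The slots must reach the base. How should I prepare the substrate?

I might worry that a cylinder former won't give lamellae, but total PS comes to 0.5 × 0.70 + 0.5 × 0.15, or about 0.43, which is on the lamellar side.

My instinct is to look up a neutral brush. Yet those numbers describe films with one component, and half of mine will be tiny free chains. Molecules with so many ends probably enrich at a hard surface. If they do, I need to ask whom each orientation excludes from that surface, and how much of the excluded material there is.

Flat lamellae with PS at the bottom would exclude short PMMA, my main additive. Standing lamellae would give both additives a place. Following the neat value of 55–60% styrene would make me reject a more PS-rich brush that suits this blend, in favour of one whose behaviour with it I don't know.

I couldn't derive the right composition from that argument, but the behaviour near 70% styrene is known. Heavy loadings of very short homopolymer reverse the usual expectations there, so that cylinders lie flat and lamellae mostly stand, even across 300 nm.

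I'll graft a brush of about 70% styrene and keep the loading at 0.5, since very PMMA-rich additions start to disorder not far above that. Mixed orientation remains possible, so a test piece will go for grazing-incidence X-ray scattering, where I want in-plane peaks at integer multiples of the primary position and no ring. Then I'll check a cross-section for continuity to the base before etching the sensors.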